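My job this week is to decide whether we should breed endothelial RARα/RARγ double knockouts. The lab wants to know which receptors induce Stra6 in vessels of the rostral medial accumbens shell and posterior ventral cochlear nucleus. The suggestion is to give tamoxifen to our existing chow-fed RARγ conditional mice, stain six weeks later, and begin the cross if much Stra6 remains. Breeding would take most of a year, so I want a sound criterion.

That criterion would send us into the cross almost automatically. On chow, RARγ deletion only moderately reduces Stra6 in these vessels. Yet when the receptor is deleted in depleted mice, staining after a week of refeeding is almost absent. I need to remove RARγ before vitamin A is supplied.

First, I need new pregnancies, with dams on 0 IU/kg vitamin A from embryonic day 14 and pups weaned onto the same food. I have no assurance that starting in our existing adults would work. A 2,400 IU/kg diet won't do, since Stra6 stays strong even with a prenatal start.

Second, at four weeks I'll give knockouts and Cre-negative littermates 2 mg tamoxifen intraperitoneally, once daily for three days.

Third, at five weeks I'll switch some of each genotype to 14,000 IU/kg, keep the rest depleted, and collect them all at six. A week brings wild-type staining back to roughly its continuously supplemented level.

Fourth, I'll measure Stra6-positive length as a percentage of CD31-positive length and compare refed minus depleted values between genotypes. I'll score strong staining separately, because that is where the difference mainly lies. Weak staining doesn't clearly separate them.

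Fifth, I'll use spare sections to combine Stra6 staining with in situ hybridisation for the deleted RARγ exon. Cre-negative sections must show that the probe reliably labels Stra6-positive vessels. If positive cells in knockouts still have the exon, we need better deletion. If they lack it, I'll record Stra6 remaining after deletion without naming a cause.

A second receptor might still maintain Stra6 or induce it slowly, and we could pursue that as its own question. Staining on chow would not demonstrate it, though. I'll order the diets, book timed matings and defer the double cross.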